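An empty yeast plate can mislead. Repair assays divide colonies from cut DNA by colonies from a circular plasmid, but circles bearing telomere repeats can fail in Pif1-deficient cells, probably through poor establishment or maintenance. Those cells still accept an ordinary plasmid.

In mouse ears irradiated on one side, the unlit side seems a natural control. Its dermal pigment actually declines, and nobody knows why, making the lit side's gain look larger. In both cases, the comparator changes on its own account.

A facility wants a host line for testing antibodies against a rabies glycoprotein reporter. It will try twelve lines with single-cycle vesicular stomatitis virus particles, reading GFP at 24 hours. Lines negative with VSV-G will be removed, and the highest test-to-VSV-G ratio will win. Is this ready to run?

Selection here rests on one comparator, whose own weaknesses will be credited to the cells or the test.

| Earlier case | Here |
|---|---|
| Failed circle | VSV-G failure excludes a good host |
| Paler unlit side | Weak VSV-G entry flatters a mediocre host |
| Ordinary plasmid works | Another envelope shows that the core works |

The plan needs revising. A few lines are known to resist VSV-G yet admit other glycoproteins efficiently, probably because their block is specific to entry. Test both envelopes on all twelve, adding a broadly active control that uses another receptor. Keep lines where any reproducibly beats dose-matched envelope-free particles. Choose by the test stock's own unsaturated titre, and confirm specificity with a known blocking antibody.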